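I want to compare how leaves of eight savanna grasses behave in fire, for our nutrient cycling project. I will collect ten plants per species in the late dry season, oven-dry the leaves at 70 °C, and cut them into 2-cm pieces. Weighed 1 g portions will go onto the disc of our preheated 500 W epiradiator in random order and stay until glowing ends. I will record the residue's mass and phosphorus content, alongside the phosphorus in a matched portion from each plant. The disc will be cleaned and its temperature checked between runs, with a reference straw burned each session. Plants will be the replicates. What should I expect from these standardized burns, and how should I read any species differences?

I expect mostly pale ash with some char, holding much of the original phosphorus at a far higher concentration. The disc keeps supplying heat after the flame dies, so leaves that might go out half burned in the field will carry on oxidizing. Residue mass will probably depend heavily on mineral content, especially silica, which can vary widely among grasses.

That makes residue phosphorus concentration easy to misread. Two species could start with equal phosphorus and retain all of it, yet the one leaving twice as much ash would show half the concentration. My matched portions resolve this, because I can compare the amounts before and after burning. Some phosphorus may volatilize during flaming or leave as fine particles, and I cannot separate those routes, though I suspect losses will be modest.

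Disc drift and carryover worry me little, given the random order, cleaning, temperature checks and reference straw. Oven-drying removes moisture as a confounder, and a gram should leave tens of milligrams of residue, enough to analyse. A more plausible artefact is that heated, silica-rich ash holds phosphorus against a mild digest, which would mimic greater loss in the most siliceous species.

The largest risk is in extrapolation. Drying, chopping and weighing erase differences in curing, tussock structure and fuel load, while sustained heating narrows differences in how completely the leaves burn. Those things probably govern much of the phosphorus movement in a real fire, so similar retention on my disc would not show that these grasses behave alike outdoors.

I will run the burns as planned, using a total digest that dissolves silica for both leaves and residues. For each plant I will calculate retention as residue mass times its phosphorus concentration, divided by the phosphorus in the starting portion. I will read species differences as properties of leaf tissue under near-complete combustion, leaving field losses and ash availability to plants as open questions.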